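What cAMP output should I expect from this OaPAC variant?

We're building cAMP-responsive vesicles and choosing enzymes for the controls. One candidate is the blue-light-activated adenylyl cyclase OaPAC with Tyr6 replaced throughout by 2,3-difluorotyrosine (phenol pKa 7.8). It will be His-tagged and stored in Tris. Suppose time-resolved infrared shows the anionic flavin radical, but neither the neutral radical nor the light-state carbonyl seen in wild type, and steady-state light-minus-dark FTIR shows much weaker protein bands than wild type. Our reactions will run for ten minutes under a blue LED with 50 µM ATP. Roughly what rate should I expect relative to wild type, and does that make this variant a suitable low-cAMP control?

The case for low activity rests entirely on spectroscopy, and neither measurement reports cAMP. The anionic radical shows that electron transfer to flavin still occurs. The missing neutral radical and light-state carbonyl could mean that the photocycle stops there, leaving the cyclase off, but other explanations need excluding.

An intermediate is invisible when it decays faster than it forms, and making Tyr6 about two pKa units more acidic could change exactly those proton-transfer rates. The absent carbonyl is more troubling, yet a signalling state formed in low yield could escape detection after a single flash and still be populated under continuous illumination. Ten minutes under an LED offers many excitation opportunities.

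The weak steady-state FTIR bands are the best evidence for impairment, since they suggest that less switched protein accumulates. However, they are weak rather than absent, so the protein apparently still responds. Their amplitude depends on recovery rate, illumination and sample conditions, and the motions that dominate the spectrum need not scale with catalysis. Nor does the pKa establish inactivity. At pH 8, an exposed phenol of pKa 7.8 would remain about 40% protonated, and burial could raise that fraction. The His tag and Tris storage offer no particular reason for a selective loss of activity.

Your assay could also conceal a real difference. With only 50 µM ATP, wild type may deplete its substrate if enzyme loading is high, letting a slower variant catch up by ten minutes. A useful low control needs a large, dependable separation, which these spectra do not establish.

Plan for substantial light-driven activity, of the same order as wild type, with roughly half its rate as a working figure. My confidence in that number is low, because it is inferred without turnover data, but the risk of near-wild-type cAMP output is real. Do not use this variant as your low-cAMP control; use a catalytically dead OaPAC with a metal-binding aspartate mutated.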